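How much can I infer when a mutation makes something disappear? I've been reading about antibodies to a bare patch on HIV's sugar-coated envelope. A mutation restoring one sugar blocks them, but also blocks antibodies aimed next door. Assigning all the lost neutralisation to the patch overstates its importance.

Then there's phospholipase D1, where replacing a phosphorylated serine with alanine reportedly kills even unstimulated activity. The reason is unknown, but the missing response can't simply be credited to phosphorylation. Glutamine spares resting activity and gives a fairer test. The common error is to forget an unintended second loss.

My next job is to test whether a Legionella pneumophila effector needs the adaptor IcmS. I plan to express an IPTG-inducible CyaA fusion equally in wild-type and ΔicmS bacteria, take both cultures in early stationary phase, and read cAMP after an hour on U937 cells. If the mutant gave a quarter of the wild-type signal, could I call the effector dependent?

I too would be assigning a whole defect to the one function I meant to remove, although shared parts can fail together. My deletion corresponds to the added sugar or the alanine, and general export capacity to the neighbouring site or resting activity. That capacity is known to suffer: ΔicmS cells break down the coupling protein DotL as they reach stationary phase. Some or all of my drop could come from that, so I couldn't claim dependence, even with growth phases matched.

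Unlike the enzymologists, I can keep my mutant, because secretion works before the damage begins. I'll locate the decline with hourly DotL blots, and include RalF, which should be exported normally, and SdeA, which should be strongly impaired. I'll induce in early exponential phase for about 2.5 hours, then harvest in late exponential phase, while the mutant still has its full complement of DotL.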